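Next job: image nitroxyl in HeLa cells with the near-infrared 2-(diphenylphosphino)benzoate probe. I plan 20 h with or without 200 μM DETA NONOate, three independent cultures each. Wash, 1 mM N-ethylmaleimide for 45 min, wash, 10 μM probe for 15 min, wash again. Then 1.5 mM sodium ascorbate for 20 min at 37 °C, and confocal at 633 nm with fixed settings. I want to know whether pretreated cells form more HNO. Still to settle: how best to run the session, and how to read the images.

Run it as planned, and read consistently brighter pretreated cells as evidence that they form more HNO on ascorbate challenge.

Process each treated dish alongside its control, using fresh, neutralised ascorbate and staggered starts so that each gets exactly 20 min. Set laser power and gain on a spare treated dish, below saturation, then lock them. Choose fields in transmitted light, and take a baseline image before adding ascorbate. Outline the cells, subtract background, and average the rise in intensity per cell for each culture. Compare the three pairs, with n = 3, and report the result as relative fluorescence.

Could leftover donor react with ascorbate and light up the probe without any help from the cells? NO and ascorbate can make HNO, but they would have to meet. With a half-life of about 20 h at 37 °C, roughly 100 μM donor remains at the end of pretreatment. Three washes and an hour then separate it from the ascorbate. Even at a modest twentyfold dilution per wash, that leaves roughly 10 nM, of which only about 1% decomposes in 20 min. Sub-nanomolar NO is negligible for a probe loaded at 10 μM, and free NO from the overnight incubation will be long gone.

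The extra signal therefore comes from what the cells retained, most plausibly NO stored as S-nitrosothiols, which ascorbate can convert to HNO.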